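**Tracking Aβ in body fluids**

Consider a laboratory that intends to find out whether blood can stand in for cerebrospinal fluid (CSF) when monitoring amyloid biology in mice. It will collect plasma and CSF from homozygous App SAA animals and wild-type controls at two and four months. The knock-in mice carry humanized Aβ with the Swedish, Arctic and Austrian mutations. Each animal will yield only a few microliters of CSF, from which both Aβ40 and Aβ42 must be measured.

Such measurements come from a sandwich immunoassay. One antibody captures each peptide by its C-terminal end, a labeled antibody binds elsewhere on it, and a calibration curve converts the signal to concentration. A reading thus reflects both the amount of peptide and how efficiently it is detected.

MSD V-PLEX kits offer 6E10 or 4G8 as the labeled antibody. Since the Arctic mutation lies in the 4G8 epitope, 6E10 seems safer. The position of a mutation does not rank kits, however, and in four-month-old homozygous App SAA brain the 4G8 kit is the more sensitive. Whether that lead extends to fluids or younger animals is an open question. The 4G8 kit does detect both peptides in plasma and CSF at both ages, and it recognizes mouse Aβ, which makes it the place to start.

1. Collect the fluids into low-binding tubes and freeze them, reserving some for pools.
2. Dilute plasma 1:4 in Diluent 35, for example 20 µL plus 60 µL. Dilute CSF 1:26, for example 4 µL plus 100 µL.
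3. Run the pools on the 4G8 kit first, and confirm that both peptides fall within its quantifiable range.
4. Spike portions of each pool with equal amounts of synthetic Arctic or mouse Aβ40 and Aβ42. Divide the rise in each reading by the concentration added to obtain recovery. If the forms recover unequally, begin by trying matched standards for each genotype.
5. Assay the individual samples, multiplying plasma results by 4 and CSF results by 26.
6. Calculate Aβ42/Aβ40. If both peptides are detected with the same efficiency k, then (k × Aβ42)/(k × Aβ40) equals the true ratio.

Young homozygotes give lower Aβ40 readings and higher ratios than wild-type mice in both fluids. The lower readings might reflect poorer 4G8 binding or a real effect of the Austrian mutation. The laboratory should start with 4G8 and compare plasma with CSF within each genotype, presenting ratios together with concentrations.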